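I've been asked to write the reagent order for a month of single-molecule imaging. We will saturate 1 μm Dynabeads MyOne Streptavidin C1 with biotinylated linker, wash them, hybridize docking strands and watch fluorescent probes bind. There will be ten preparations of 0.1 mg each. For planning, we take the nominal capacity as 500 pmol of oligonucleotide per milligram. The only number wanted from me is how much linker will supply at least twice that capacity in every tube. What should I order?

A hasty correction would leave this order about a thousand times too small. I remember that on C1 beads saturated with linker and then hybridized, DNA-PAINT, which counts sites from the brief binding of fluorescent probes, finds about a thousandth of the nominal capacity. If I were predicting probe binding events, I would need a measured site count.

But my number is the amount of linker going into the tube. No probe has to reach a docking strand, or be detected there, for that sum to be right. Why the imaging count is so low remains unsettled, and the answer wouldn't change my order. If the beads load fully and many sites go unseen, they need the full dose. If they take up little linker, the same dose is still an excess.

So the ordinary calculation applies. Each tube has a nominal capacity of 0.1 mg × 500 pmol/mg = 50 pmol. Twice that is 100 pmol, and ten tubes need 1 nmol. I'll order 2 nmol to cover pipetting losses and repeats.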